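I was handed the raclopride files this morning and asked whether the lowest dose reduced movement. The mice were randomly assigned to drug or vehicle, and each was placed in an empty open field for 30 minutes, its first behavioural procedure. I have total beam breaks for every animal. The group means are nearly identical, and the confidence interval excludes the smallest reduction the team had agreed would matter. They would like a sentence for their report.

Could this measure stay level while the mice were moving less? That worry arises when normal movement is inferred from a heavily practised, cued action, such as working a touchscreen or collecting a signalled reward. Those actions can hold up under a dopamine antagonist while spontaneous activity declines.

These mice had learned no task, and the arena offered no rewards or response cues. The beams recorded spontaneous locomotion, which is exactly what I have been asked about. The ordinary comparison between groups will do.

Every recording lasted 30 minutes, so converting totals to rates would change only the units. I will keep the totals, plot the individual animals, and report the drug minus vehicle difference with its 95% confidence interval. Since that interval already excludes the reduction the team cares about, I have enough precision to give them a direct answer.

My sentence will read: "At this dose and injection delay, raclopride produced no meaningful reduction in open-field locomotion over 30 minutes." I can send it with the plot today.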